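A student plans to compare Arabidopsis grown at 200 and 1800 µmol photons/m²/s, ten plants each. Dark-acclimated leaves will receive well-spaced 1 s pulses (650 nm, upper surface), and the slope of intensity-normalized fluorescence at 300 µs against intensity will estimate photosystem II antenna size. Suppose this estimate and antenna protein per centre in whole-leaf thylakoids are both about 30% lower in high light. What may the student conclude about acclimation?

I start with what the signal responds to. At 300 µs, fluorescence is rising as photosystem II centres close, at a rate set by the light intensity and the antenna feeding each centre. Dividing by intensity removes the simple increase in emission with excitation, so the remaining slope should track functional antenna size while the rise is roughly linear.

My first concern is depth. Red light is strongly absorbed, so the measurement favours upper chloroplasts, which may have smaller antennae than those below. Could a steeper gradient in thick high-light leaves produce the whole difference? If only the upper layers had changed, whole-leaf thylakoids would show a much smaller decrease than fluorescence does. Instead, both fall by about 30%. Upper-surface sampling may shift the absolute estimates, but it is unlikely to matter much for this comparison.

I also wonder about fluorescence yield, because sustained quenching or damaged centres after growth at 1800 µmol photons/m²/s could lower the slope without any loss of antenna. Dark acclimation removes the rapidly reversible quenching, and spacing the pulses lets centres reopen, although some photoinhibition could persist. Yet if the antenna were unchanged and quenching explained everything, antenna protein per centre would stay constant. That measurement does not depend on leaf optics or fluorescence yield, so I would need a separate error of similar size to explain it away, and nothing here suggests one.

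I would let the student conclude that these plants acclimate to high light with a photosystem II antenna roughly 30% smaller per centre, in both functional and compositional terms. The agreement suggests that having less antenna protein per centre accounts for most of the functional change, without needing a large additional disconnected pool. It does not show whether that ratio fell through reduced antenna synthesis, degradation or accumulation of more centres.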